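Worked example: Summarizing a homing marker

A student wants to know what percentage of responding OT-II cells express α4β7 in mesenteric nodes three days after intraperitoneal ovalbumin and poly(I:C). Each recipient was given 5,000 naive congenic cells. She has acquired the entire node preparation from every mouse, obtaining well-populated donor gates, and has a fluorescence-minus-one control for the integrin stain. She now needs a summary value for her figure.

Report the measured percentage directly. Set the gate with the staining control, divide α4β7+ donor events by all live donor events in each mouse, and present the mean percentage with its confidence interval, stating the dose and day.

Transfer size becomes a concern at 50,000 to 200,000 OT-II cells. Despite the expected competition, such inputs elevate α4β7+ frequency on day 3, an effect that fades by day 5 and leaves CXCR5+ frequency and relative egress without detectable change. These mice received 5,000 cells, already the low reference dose, so no adjustment is needed.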